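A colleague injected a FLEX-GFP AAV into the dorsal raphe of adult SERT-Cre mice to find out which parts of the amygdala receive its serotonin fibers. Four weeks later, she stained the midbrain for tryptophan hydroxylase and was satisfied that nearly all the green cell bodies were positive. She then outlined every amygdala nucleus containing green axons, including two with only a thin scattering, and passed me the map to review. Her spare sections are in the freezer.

Co-stain each outlined field for GFP, serotonin transporter (SERT) and serotonin before accepting it. In confocal stacks, require either marker to follow the GFP axons through successive planes, since unrelated fibers can cross them. Map only fields that pass, listing GFP-only fibers as unconfirmed because genuine axons sometimes stain weakly.

Her cell body check cannot identify individual axons. Even FLEX vectors can express without Cre, so up to roughly a tenth of labeled axons may be non-serotonergic, although she must measure her own rate. Start with the two sparse fields, which a few strays could explain.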